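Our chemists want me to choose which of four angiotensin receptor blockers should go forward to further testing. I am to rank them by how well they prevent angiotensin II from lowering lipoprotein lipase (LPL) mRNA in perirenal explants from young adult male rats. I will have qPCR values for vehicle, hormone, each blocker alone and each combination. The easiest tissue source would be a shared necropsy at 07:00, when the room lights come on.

My ranking depends on there being a fall to block, and the shared necropsy is unlikely to give me one. Angiotensin II lowers LPL mRNA in fat from fed males collected six or twelve hours after lights-on. It doesn't do so detectably at lights-on, at mid-dark or after a 12-hour fast. With unresponsive fat, every combination could sit at control levels, and a useless blocker would look as protective as a good one.

I would calculate the fraction blocked as one minus the ratio of suppression with blocker to suppression without it. If that denominator is near zero, I'm ranking noise.

Could I rest the morning tissue for two days? Whether collection time still matters by then is unsettled, so I won't stake the choice on it.

I'll split each rat's perirenal fat across all conditions, use one preculture length, and include 1 µM hormone for 12–24 hours as the reference. I'll rank compounds only once that reference shows clear suppression. I'm booking my own rats for 13:00, with food available until euthanasia.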